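A protein biochemist would naturally assume that a sugar attachment site left intact will still receive its sugar. Yet when an adjacent export signal is disabled with acidic residues, a protein made in a cell-free system can emerge without that sugar, possibly because the transferring enzyme recognises the site poorly. The mutant now has two defects.

The difficulty is a general one. Functions share parts, so knowing why we made a mutation doesn't tell us everything it does. Try that thought on a rodent malaria parasite.

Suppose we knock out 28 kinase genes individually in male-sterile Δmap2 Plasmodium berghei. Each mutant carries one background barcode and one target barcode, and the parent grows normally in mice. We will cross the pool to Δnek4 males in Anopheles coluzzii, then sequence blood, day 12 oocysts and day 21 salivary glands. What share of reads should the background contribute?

Inheritance says half throughout, provided the deletion does nothing except remove males. But male fertility is our export signal, the thing we meant to break, and development after fertilization is our sugar, the thing we assumed was spared. Growth in mice never tests it.

The analogy can't supply the outcome, which is a particular fact about this line. Expect a tight 50% in blood, then a lower, widely varying share in both oocysts and gland sporozoites. Defective sporozoite development is suspected, and the evidence is too thin to give you a number. Divide by all reads, and that fall inflates every target, potentially hiding real losses.

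So don't treat Δmap2 as neutral after fertilization. Start with Δhap2, and pilot the cross through to glands. For each replicate and stage, divide background reads by background plus target reads. If the mosquito values sink below half, or scatter much more than the blood values, change the female line.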